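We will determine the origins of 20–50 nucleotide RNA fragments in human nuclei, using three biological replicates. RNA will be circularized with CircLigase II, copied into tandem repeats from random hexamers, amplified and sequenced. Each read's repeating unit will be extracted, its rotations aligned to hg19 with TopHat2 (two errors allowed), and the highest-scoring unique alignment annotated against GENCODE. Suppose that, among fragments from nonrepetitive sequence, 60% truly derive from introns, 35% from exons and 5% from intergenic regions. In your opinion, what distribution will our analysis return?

Circularization loses the original start of each fragment, but a correctly extracted repeat retains its full sequence, and one rotation is the original RNA. The question is whether the other 19 to 49 rotations find competing genomic matches often enough to alter the proportions.

Both genome strands together offer about six billion positions. On a rough random-sequence estimate, a 20-nucleotide fragment has a 10% chance that some rotation matches perfectly elsewhere. This falls below 1% at 22 nucleotides and to about 0.01% at 25. Allowing two errors produces many more candidates for short fragments, but these lose to a perfect match at the true locus. An exact tie elsewhere causes a read to be discarded, while misplacement generally also requires an error in the read. Both effects are concentrated at the very bottom of the size range, and chance ties affect intronic and exonic fragments of a given length alike.

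Neighbouring rotations can also match when a flanking genomic base happens to equal the base at the fragment's other end. These alignments shift the boundaries by a nucleotide or two at the same locus, so they should be counted as one location and almost always receive the same annotation.

For nonrepetitive fragments spread over this size range, the analysis should return approximately 60% intronic, 35% exonic and 5% intergenic, with rotation testing shifting those shares by roughly a percentage point or less.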